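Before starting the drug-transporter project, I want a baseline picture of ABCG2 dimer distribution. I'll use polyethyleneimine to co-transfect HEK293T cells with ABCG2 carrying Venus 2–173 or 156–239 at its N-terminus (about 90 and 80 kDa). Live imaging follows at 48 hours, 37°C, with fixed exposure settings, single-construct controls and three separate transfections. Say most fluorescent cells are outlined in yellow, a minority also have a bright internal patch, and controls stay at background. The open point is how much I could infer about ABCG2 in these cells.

The straightforward reading is that tagged ABCG2 forms dimers that sit mainly at the plasma membrane, with an additional internal pool in some cells. The dark single-construct controls show that the signal needs both Venus halves.

Could the halves be creating the association themselves? Split Venus can assemble through chance encounters in a crowded membrane, and it stays together almost irreversibly. My controls don't exclude that, which would matter if I were claiming a new interaction or comparing affinities. However, ABCG2 is an established obligate homodimer, with both N-termini in the cytoplasm, and folded protein reaching the surface should already be paired. Even if some fluorescence came from neighbouring dimers touching, it would still mark where dimers are. The fragments carry no membrane-targeting signal, so they wouldn't produce the outline themselves.

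The internal patch is less specific. It could be protein in the Golgi, in endosomes or accumulating in strongly expressing cells, all plausible 48 hours after transient transfection. Naming the compartment would need a marker, but this minority pattern doesn't alter the main one. Brightness won't give me the fraction dimerised, and the images don't measure transport.

The simple reading holds. If the pattern repeats across the three transfections, I can record that tagged ABCG2 dimers are predominantly at the cell surface in HEK293T cells, with an intracellular pool in a minority, and use that as my baseline.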